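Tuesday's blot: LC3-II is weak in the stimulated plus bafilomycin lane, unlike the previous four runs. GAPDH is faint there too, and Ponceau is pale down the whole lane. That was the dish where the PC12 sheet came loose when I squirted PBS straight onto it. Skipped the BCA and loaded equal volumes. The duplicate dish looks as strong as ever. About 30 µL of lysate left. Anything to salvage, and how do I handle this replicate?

That lane is almost certainly underloaded because you lost cells with the sheet. Run a BCA on 2 to 3 µL, diluted, alongside the other lysates, then rerun them at equal protein, matching down to the weak sample. About 10 µg usually suffices. If it's already in reducing sample buffer, estimate loading from the Ponceau instead.

If it's too dilute, use the duplicate dish and record the exclusion as cell loss during washing. Either way, this experiment counts as one biological replicate. Don't rescue the original lane by normalizing to faint GAPDH, since that ratio will be unreliable.

Next time, run PBS gently down the wall and coat with collagen or poly-D-lysine. If a sheet lifts, spin the wash at 300 g for five minutes and lyse the pellet with the rest.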